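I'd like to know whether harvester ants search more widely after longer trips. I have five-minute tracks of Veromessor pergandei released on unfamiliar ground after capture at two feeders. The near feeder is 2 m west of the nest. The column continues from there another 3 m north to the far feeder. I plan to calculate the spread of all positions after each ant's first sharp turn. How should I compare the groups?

First establish where search starts in the far group. Those ants have a bend in their route, and their first turn may be a change from southward to eastward homing. That change needs neither a trail nor recognisable surroundings. Including the eastward run would distort their spread and could create the very difference you are looking for.

Cut the tracks at turns greater than 60° that persist for 20 cm or more. Take each segment's bearing from its own beginning, then run Rayleigh tests across ants on the second segments, the third, and so on. If second segments cluster and their mean's 95% confidence interval covers east, treat them as directed travel. Do so even when the southward run is only about half the expected 3 m, because early switching is compatible with retracing.

Calculate spread from the first segment whose headings scatter. For the near group's straight route, the first turn remains suitable. Then compare one spread value per ant over equal search durations. Leg switching has been examined in few colonies, so inspect yours individually.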